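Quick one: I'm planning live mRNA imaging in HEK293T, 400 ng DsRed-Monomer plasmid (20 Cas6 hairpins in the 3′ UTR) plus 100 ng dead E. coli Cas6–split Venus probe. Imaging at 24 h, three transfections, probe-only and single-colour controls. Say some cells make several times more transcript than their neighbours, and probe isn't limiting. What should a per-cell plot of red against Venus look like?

Dead Cas6 binds its hairpin without cutting it, and binding lets the split Venus halves form a fluorescent protein. With probe in excess, Venus therefore scales with the number of tagged transcripts. DsRed is translated from those same transcripts, so both colours follow the same underlying quantity.

Could twenty hairpins loaded with protein hamper translation? They might lower the yield somewhat, but they sit after the stop codon, outside the ribosome's path, and every transcript carries the same array. With probe available in all cells, any penalty should be similar per message. That would change the slope while leaving the relationship intact. To spoil the plot, it would have to nearly abolish DsRed or worsen sharply with expression, and nothing here suggests either.

You should see a clear positive, roughly linear relationship. A cell with several times more transcript should be several times brighter in both channels once background is subtracted. Expect scatter around the line, because DsRed accumulates and matures over hours, whereas Venus tracks the RNA more closely. Cells that began expressing late will look relatively red-poor at 24 h.

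Plot integrated intensity per cell from unsaturated images, using the probe-only cells to set the Venus baseline and the single-colour controls to correct bleed-through. All three transfections should show the same upward trend, even if their slopes differ a little.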